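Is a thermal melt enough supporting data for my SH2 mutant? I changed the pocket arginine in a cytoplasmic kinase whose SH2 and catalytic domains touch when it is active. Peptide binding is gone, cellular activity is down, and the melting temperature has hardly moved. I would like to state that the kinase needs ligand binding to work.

No. A melt reports overall stability and can miss local changes at the surface that activates the kinase. Such changes could lower activity regardless of binding. Overlay assigned ¹H-¹⁵N HSQC spectra of your ¹⁵N-labelled wild-type and mutant domains, collected ligand-free in the same conditions. Pick out peaks that disappear or shift about two standard deviations above background, and find those residues in the active structure. If they cluster only around the pocket, your statement gains support. If they include interface residues, the mutant may be confounded, so screen another substitution the same way.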